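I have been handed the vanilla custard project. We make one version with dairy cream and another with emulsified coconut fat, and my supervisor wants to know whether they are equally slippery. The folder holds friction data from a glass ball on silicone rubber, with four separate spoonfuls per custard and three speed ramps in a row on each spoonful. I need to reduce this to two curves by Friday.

What was actually under the ball by ramp three? Possibly a fat film from broken droplets, which would lower friction. Coconut and dairy droplets needn't break equally, so I can't expect that error to cancel in an overall average.

I'll therefore represent each custard by the pointwise mean of its four opening ramps. Second and third ramps get their own means, and their drop tells me how well each custard withstands shear. The film idea comes mostly from model spreads, so I'll also examine rubbed and untouched custard under the microscope.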